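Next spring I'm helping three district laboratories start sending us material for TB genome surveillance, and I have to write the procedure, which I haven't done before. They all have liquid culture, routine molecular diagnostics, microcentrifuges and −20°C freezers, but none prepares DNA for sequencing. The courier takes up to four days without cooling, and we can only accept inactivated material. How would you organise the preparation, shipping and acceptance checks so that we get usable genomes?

I'd have the districts send heat-inactivated culture and do all the extraction centrally. That suits their equipment and keeps the most variable step in one place. Four days at ambient temperature is generally fine for short-read sequencing.

Ask for 1 to 2 mL from a positive liquid culture, confirmed as M. tuberculosis complex and checked for contamination. Include the sediment, and allow about another week of growth after flagging, because low biomass is a common cause of failure. Have them fill two screw-cap O-ring tubes in their safety cabinet under existing TB containment, then heat both, typically at 95°C for 30 minutes, with the whole tube heated and the temperature logged. One travels and the other stays at −20°C. They should also retain the viable isolate. Specify no Xpert sample buffer, since its extracts can fail library preparation even with high yields after purification.

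Validate the kill at each site before anything ships, using the heaviest cultures expected and culturing the treated material for at least six weeks alongside an unheated control. Get biosafety approval, and revalidate if the volume, tubes or heater change.

Ship weekly in triple packaging with absorbent, agreeing the transport classification with the courier beforehand. Include a medium-only blank and a form giving two identifiers, collection and positivity dates, molecular results and the signed inactivation record.

On receipt, quarantine anything leaking, mislabelled or lacking that record. Pellet the rest, wash, bead beat and purify with magnetic beads. Quantify by fluorescence, aiming for at least 0.2 ng/µL, depending on your library kit. Reasonable starting criteria for genomes are 50× median depth, 95% of the reference covered at 10× and over 90% of reads assigned to the complex, with mixtures flagged. For failures, request the spare tube, then a heavier subculture.

Pilot about ten cultures per site through the real courier, starting three months ahead to allow for validation. If yields are poor, try more biomass first, and move extraction to the districts only if transit proves damaging. If you already use GenoLyse for line probe assays, pilot that too. Although it is alkaline, it can leave enough usable DNA for Illumina DNA Prep after ethanol precipitation and bead clean-up. Its failure rate is uncertain, so include low-yield cultures, screen by PCR for a roughly 600 bp mycobacterial target, and judge by libraries and depth. A one-page illustrated bench sheet and prelabelled tubes will prevent many mistakes.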